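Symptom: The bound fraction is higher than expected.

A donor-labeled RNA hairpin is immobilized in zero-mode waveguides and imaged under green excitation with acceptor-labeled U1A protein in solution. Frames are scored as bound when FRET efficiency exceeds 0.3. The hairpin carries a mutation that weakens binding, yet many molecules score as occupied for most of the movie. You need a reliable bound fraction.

Likely cause: Protein stuck to the waveguide adds acceptor signal, even with only the donor excited. Efficiency then crosses your cutoff although the donor has not dimmed. Look for acceptor drift over a flat donor.

Fix: Remove donor blinks and bleaching, then rescore frames using A × (D − D0)². Here A and D are corrected acceptor and donor intensities, and D0 is the median of that molecule's unbound donor plateau. The score stays near zero without a donor change. Give each trace one cutoff between its baseline and its clearly anticorrelated events, and count frames above it as bound.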